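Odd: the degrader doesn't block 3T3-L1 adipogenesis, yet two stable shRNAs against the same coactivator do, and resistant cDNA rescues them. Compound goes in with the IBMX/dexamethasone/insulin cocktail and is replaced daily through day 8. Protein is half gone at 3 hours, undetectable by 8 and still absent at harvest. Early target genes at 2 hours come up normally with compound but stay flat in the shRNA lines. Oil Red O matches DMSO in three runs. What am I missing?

The degrader probably arrives too late. Your early genes are already on at 2 hours, when more than half the protein remains, whereas the shRNA cells lack it from the start. If the coactivator is needed only to launch the programme, it could finish that job before even a fast degrader removes it, leaving PPARγ and C/EBPα to sustain differentiation. The rescue makes an shRNA off-target effect unlikely.

Pretreat for 24 hours, confirm by western that the protein is gone when the cocktail goes in, and continue daily dosing. Run simultaneous addition, DMSO and an shRNA line alongside, plus an inactive degrader analogue if available. The 2-hour qPCR will give you a quick answer, with Oil Red O on day 8 to confirm. If pretreatment blocks both and simultaneous addition doesn't, you have good evidence for an early requirement.

To map that window, vary the start while dosing through day 8. Separately, pretreat and wash out on days 0, 1, 2 or 3, blotting to see when the protein returns.

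If the early genes still respond with no detectable protein, the coactivator may be needed beforehand to keep preadipocytes competent. Treat for five to seven days through growth and confluence to mimic stable knockdown, checking that the cells reach the same density.

Should that also fail, look for a spared isoform or chromatin-bound pool, using whole-cell SDS lysates and an antibody to another epitope. An acute siRNA knockdown would then help distinguish incomplete degradation from a consequence of long-term loss.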